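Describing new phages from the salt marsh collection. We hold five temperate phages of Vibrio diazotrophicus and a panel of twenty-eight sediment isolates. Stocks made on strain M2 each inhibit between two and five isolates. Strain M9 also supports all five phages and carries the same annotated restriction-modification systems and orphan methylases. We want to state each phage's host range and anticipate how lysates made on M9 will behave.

1. Do not copy M2 results into the M9 records. A different producer can take a stock from about three positives to about twenty on a panel this size, although some phages may barely move.
2. Raise every plaque-purified phage on both strains. Their matching annotations do not show what their methylases actually do.
3. Run paired, triplicate spots at one titre and grade them clear, turbid or absent, so that dose cannot explain a gap.
4. Compute Dice overlap, 2c/(a+b), from the two positive counts, a and b, and the shared count, c. Equal totals can conceal different targets.
5. Let the first phages tested guide forecasts for the rest, because one host may generally give broader stocks.
6. Gradient-purify, retest and sequence discordant stocks to check for inhibitors, mutations and stray prophages. A severalfold gap can remain between CsCl-purified stocks with identical genomes.
7. Swap hosts for one passage to test reversibility. Methylation remains a hypothesis until native DNA is examined.
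8. Divide plaque titres on positive isolates by the titre on M2, because inhibition alone does not establish productive infection.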